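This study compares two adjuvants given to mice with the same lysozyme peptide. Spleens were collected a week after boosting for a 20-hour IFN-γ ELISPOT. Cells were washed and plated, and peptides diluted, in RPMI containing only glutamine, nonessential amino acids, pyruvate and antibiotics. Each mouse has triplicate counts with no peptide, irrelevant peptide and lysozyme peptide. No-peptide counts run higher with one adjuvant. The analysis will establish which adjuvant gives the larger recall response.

Background confined to one group can arise when immunization primes cells against an ingredient of proprietary serum-free medium. That possibility would call for running the same cells in both that medium and protein-free RPMI, which supports assays of up to 24 hours. These cells were already handled in protein-free RPMI, so no medium comparison is needed.

We will subtract each mouse's mean no-peptide count from its mean lysozyme-peptide count, check specificity against the irrelevant peptide, and compare adjuvants with the mouse as the unit. Background will be reported alongside the responses.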